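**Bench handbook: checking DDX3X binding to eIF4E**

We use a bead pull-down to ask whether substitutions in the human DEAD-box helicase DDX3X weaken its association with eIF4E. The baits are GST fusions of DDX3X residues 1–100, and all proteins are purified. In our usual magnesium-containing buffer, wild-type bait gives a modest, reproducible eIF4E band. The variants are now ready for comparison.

These baits end before the helicase core. Stalling with EDTA and comparing nucleotides matter when a helicase's ATP cycle controls partner release. Nothing in this mixture has that cycle, so use the standard procedure.

1. Incubate equal amounts of each bait with eIF4E in the usual buffer, which already supports binding.
2. Include GST alone to measure nonspecific sticking.
3. Wash all samples identically, because modest interactions are sensitive to handling.
4. Divide background-corrected eIF4E by recovered bait to allow for loading, and compare variants with wild type across replicates.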